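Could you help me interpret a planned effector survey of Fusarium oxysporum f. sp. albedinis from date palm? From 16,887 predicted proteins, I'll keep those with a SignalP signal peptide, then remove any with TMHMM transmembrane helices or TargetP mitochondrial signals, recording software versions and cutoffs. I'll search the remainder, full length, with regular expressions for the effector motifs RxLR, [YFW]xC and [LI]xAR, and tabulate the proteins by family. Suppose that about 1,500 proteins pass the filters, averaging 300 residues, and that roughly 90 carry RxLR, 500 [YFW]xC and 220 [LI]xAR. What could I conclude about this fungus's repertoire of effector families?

You could conclude that the fungus has about 1,500 candidate secreted proteins, but these counts would not establish any effector families.

Motifs this short often occur by chance. Assume rough frequencies of 5% R, 8% L, 5% I, 8% A, 1.5% C and 9% for Y, F and W together. Across 300 residues, about 6% of proteins would contain RxLR, 33% [YFW]xC and 14% [LI]xAR. That gives roughly 90, 500 and 215 proteins, almost exactly your totals. Real effectors may be among them, but a match cannot distinguish them.

Compare against shuffled sequences, test for enrichment just after the signal peptide, and define families by homology, prioritising small, cysteine-rich proteins expressed during infection.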